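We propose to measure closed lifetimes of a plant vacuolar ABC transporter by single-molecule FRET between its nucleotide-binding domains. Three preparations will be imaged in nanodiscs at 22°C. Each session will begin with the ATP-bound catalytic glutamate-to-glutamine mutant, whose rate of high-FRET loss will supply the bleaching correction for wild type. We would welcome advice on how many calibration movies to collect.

The number of movies matters less than the assumption that removing one mechanism removes its outcome. Wherever something else can do the same job, the outcome persists. Nematodes still learn about an odour when one contributing neuron type is silenced, probably because other neurons cover for it.

Here you silence hydrolysis, but the domains may still part by retracing their closing step. Those openings would be booked as bleaching. Subtracting that inflated rate would make wild-type closures look too long, and replication would only sharpen the wrong estimate.

I cannot say whether your protein does this appreciably. The substitution gives TmrAB a closed half-life of some 24 minutes, yet leaves bovine MRP1 at the wild-type lifetime of half a minute. Even a closed structure would establish only that the state is plentiful.

Please schedule a pilot first, comparing the mutant with wild type, the latter with and without 1 mM orthovanadate, all in 5 mM Mg-ATP and saturating substrate. Record closed occupancy and dwell times, because vanadate can also fail to trap. Separate reversible drops from permanent signal loss, and use 1/τ_closed = 1/τ_observed − k_bleach. Calibrate with a trap only if it clearly outlasts untreated wild type. If neither does, estimate bleaching from closed segments, censoring each at opening.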